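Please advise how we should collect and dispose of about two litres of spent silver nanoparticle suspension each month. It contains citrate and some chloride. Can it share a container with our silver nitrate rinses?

Collect it as hazardous aqueous silver waste, and keep it out of the drain, because both nanoparticles and dissolved silver are very toxic to aquatic life. I would keep the nitrate rinses separate by default. Mixing dilute, neutral streams is not dangerous and mainly precipitates silver chloride, so sharing is reasonable if your waste office accepts it, but many sites want nanomaterials declared separately.

1. Use a screw-cap HDPE container of about 5 litres, in a spill tray and away from light. Keep it closed between additions and fill it to no more than about 80%.
2. Label it as hazardous waste from the first addition, listing silver nanoparticles, water, citrate, chloride, approximate silver concentration, pH and the start date. Include any dyes or other analytes, and add the first glassware rinse to the container.
3. Keep out ammonia and Tollens-type solutions, azides and acetylides, which can form explosive silver compounds. Also exclude nitric acid or aqua regia cleaning waste, peroxide and unreacted borohydride, which can release gas. If your nitrate rinses contain any of these, do not combine them, and ask your safety office promptly about ammoniacal silver, which must not be stored.
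4. Put contaminated tips, filters, gloves and wipes in a sealed, labelled solid waste container. Wipe up spills while wet so that they do not dry to dust.
5. Arrange collection every month or two through your waste office or licensed contractor, within your local storage limits.

At two litres a month, sending it off untreated is usually simplest. A typical citrate colloid contains only about 0.1 g of silver per litre, so recovery is rarely worthwhile unless your nitrate waste is concentrated.

If volume charges are a problem, ask about aggregating the particles with salt and collecting the sludge. Clear liquid can still exceed silver discharge limits, so it needs analysis and approval before it goes down the drain.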